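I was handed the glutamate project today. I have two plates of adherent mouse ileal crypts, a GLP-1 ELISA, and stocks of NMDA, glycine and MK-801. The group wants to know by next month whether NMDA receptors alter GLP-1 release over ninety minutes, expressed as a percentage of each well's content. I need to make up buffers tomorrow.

My instinct is to leave out magnesium to unblock the channel. But established crypts can lift quickly without it, calcium notwithstanding, and GLUTag tolerance tells me nothing about them. Losing half my lysate would make 5% secretion read as about 9.5%, which I could mistake for stimulation.

So my washes get 1.2 mM Mg²⁺, as do my stimulations until I have evidence for less. The detachment warning is only anecdotal, so I will rehearse the whole ninety-minute procedure on spare wells at 1.2, 0.6, 0.3 and 0.1 mM. I want the lowest level matching 1.2 mM on before-and-after counts of marked fields, LDH leakage, basal release and forskolin/IBMX response.

What does that cost me? Borrowing neuronal estimates at −60 mV, about 7% of channels are unblocked at 1.2 mM and 22% at 0.3 mM. A flat result will therefore be inconclusive.

I will test MK-801 alone and with NMDA plus glycine, piloting 10 and 300 µM glycine and allowing for either direction. Every run needs an attachment check and spun supernatants.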